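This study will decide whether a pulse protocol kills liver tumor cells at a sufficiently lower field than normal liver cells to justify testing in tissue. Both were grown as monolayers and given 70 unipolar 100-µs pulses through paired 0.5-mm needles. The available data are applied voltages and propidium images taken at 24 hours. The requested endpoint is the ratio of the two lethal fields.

Lesion borders can retreat overnight through detachment and repopulation, inflating each threshold differently and biasing the ratio. These pulses can also coat thin cathodes with bubbles, altering fields unpredictably.

We will therefore repeat exposures with a 1.2-mm cathode and stain at 2–4 hours. Each threshold entering the ratio will equal voltage times simulated field per volt at the 0.5-mm anode's lesion border, perpendicular to the electrode axis. Because evidence across laboratories is mixed, we will verify that gas is absent and check when each line's lesion peaks after resealing.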